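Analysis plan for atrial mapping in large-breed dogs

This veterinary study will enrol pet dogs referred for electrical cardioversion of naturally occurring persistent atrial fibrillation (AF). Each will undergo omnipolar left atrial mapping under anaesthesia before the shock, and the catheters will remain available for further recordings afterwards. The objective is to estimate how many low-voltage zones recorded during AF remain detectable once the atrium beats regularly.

Two bipolar references will be acquired, because a slow one alone would wrongly reject any muscle that loses voltage only during rapid activation. We will pace at 600 ms, or just above the sinus rate if that is faster, and then at 250 ms. Pacing site, catheter, settings and sampling density will remain constant.

Only beats with 1:1 capture will qualify, and falling blood pressure will prompt a pause. Dogs unable to sustain 250 ms will be analysed separately at their shortest tolerated interval.

After pairing points within 3 mm, we will classify AF zones as fixed (below 0.5 mV during slow pacing), functional (below it only during fast pacing) or unconfirmed (normal during both). Zones normal during slow pacing will remain indeterminate if no fast map exists.

The primary outcome is (fixed + functional) / all AF zones assessed at both rates, with each class also reported.

This approach rests on limited human evidence. We will therefore vary the voltage cutoff and required overlap, and check whether canine AF voltages agree more closely with fast than with slow pacing.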